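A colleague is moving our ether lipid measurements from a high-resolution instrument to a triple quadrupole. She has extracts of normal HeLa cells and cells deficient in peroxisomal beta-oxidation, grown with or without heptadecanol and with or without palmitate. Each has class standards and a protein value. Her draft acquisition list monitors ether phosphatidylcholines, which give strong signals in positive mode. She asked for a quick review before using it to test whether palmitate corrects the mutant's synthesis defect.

She should add transitions for the phosphatidylethanolamine PE(O-39:7) and its standard, and judge correction by that marker's rise in the mutant. On any instrument, phosphatidylcholine (PC) can hide nearly complete PE recovery, because palmitate leaves labeled ether PC flat in the mutant and depresses it in normal cells. She should compute (marker area / class standard area) × standard amount / mg protein, subtract the heptadecanol-free control, and compare with normal cells under both conditions. PC(O-37:4) belongs in a separate, secondary plot, which also checks a pattern established under few conditions.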